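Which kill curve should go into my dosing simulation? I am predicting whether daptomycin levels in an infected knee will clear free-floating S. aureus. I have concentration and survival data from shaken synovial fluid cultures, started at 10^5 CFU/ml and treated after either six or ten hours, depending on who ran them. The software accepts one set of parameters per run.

Most people would pool the curves, but that may blend two different targets. Under your conditions, expect 5–30 µm aggregates at about 6 hours and visible clumps by about 9. Infected joints can contain either, and drug efficacy may depend on size.

Timing is inconsistent across labs, so image a pilot with your isolate, fluid lot and vessel. Then repeat the curves, dosing once at confirmed microscopic size and once when clumps are visible. Fit and simulate each separately, and make a general prediction only if both support it.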